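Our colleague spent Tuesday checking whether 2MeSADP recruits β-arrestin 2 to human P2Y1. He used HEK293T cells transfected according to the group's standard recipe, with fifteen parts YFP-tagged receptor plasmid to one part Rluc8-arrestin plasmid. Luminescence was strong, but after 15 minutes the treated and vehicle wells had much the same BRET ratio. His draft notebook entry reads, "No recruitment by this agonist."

That entry could mistake arrestin that is already bound for arrestin that never binds. Abundant P2Y1 supplies enough spontaneously active receptor to raise the baseline and hide stimulation entirely.

He should leave arrestin DNA unchanged and reduce receptor DNA in roughly threefold steps across a thousandfold range, making up the difference with empty vector. At every step, he should compare 10 µM 2MeSADP and 10 µM of the inverse agonist MRS2500 separately against vehicle. A drop with MRS2500 but little agonist response means too much receptor. The step with the greatest repeatable agonist increase becomes his recipe.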